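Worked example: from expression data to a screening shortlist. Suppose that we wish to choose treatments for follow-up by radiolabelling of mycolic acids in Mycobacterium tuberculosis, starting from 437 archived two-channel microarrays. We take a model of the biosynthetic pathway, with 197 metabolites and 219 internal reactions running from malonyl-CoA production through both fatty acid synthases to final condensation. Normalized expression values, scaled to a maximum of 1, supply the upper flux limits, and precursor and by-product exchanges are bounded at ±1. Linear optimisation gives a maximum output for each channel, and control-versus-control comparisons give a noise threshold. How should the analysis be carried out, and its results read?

Your two channels differ in dye as well as treatment. Intensity also depends on the probe, so it is only a rough proxy for enzyme capacity. Pairing within an array cancels much of this, though imperfectly if the limiting reaction changes. With dye normalisation and a common scaling factor, residual error should mainly affect marginal calls, and your control comparisons estimate it.

The isolated pathway also assumes equal precursor and cofactor supply in both channels. A treatment that starves the cell of acetyl-CoA or NADPH could therefore be missed. To overturn a call, though, that outside restriction must become tighter than the pathway's own bottleneck. This is plausible for some broad metabolic poisons, but is unlikely to invalidate the shortlist, particularly as an additional shortage would not rescue a predicted inhibition.

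Finally, transcripts can rise in compensation for a blocked enzyme, as FAS-II transcripts do with isoniazid. This raises predicted output only if the limiting step is induced, but it means an apparent enhancer could be an inhibitor.

I would go ahead. Map expression to reaction limits consistently, summing isoenzymes and taking the minimum for complex subunits. Maximise mycolate output for each channel, checking that expression limits, rather than fixed exchanges, set the optimum. Calculate the log treated/control ratio, and rank treatments exceeding the control noise threshold, grouping arrays by dose and time. Read decreases as candidate inhibitors and increases as tentative enhancers of biosynthetic capacity. Unchanged scores do not exclude activity, and radiolabelling will establish the actual direction and size.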